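A filter designed around ordinary examples tends to throw away the unusual ones, however real they are.

Microbiologists who fish out gut bacteria with a sugar-binding protein often disregard species undetected in the starting sample. Yet the fishing itself can concentrate rare cells enough to reveal them, so this tidying removes real binders.

Drug designers find pockets in proteins by counting where simulated probe molecules gather. A minimum count borrowed from soluble proteins rejects many real pockets in membrane receptors, probably in part because other sites draw probes away. In both fields, candidates vanish before any second method examines them.

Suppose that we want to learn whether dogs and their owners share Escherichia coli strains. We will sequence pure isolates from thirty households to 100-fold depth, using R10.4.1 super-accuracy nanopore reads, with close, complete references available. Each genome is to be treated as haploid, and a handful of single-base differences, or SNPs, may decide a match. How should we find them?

Treating a genome as haploid invites a similar filter: reject anything labelled heterozygous, meaning that two versions seem present. A real SNP with that label would go the way of the rare binder or low-scoring pocket, and distinct strains could look shared.

The program Clair3 loses well-supported SNPs in just this way under `--haploid_precise`. Nobody knows why it mislabels them, and accepting every heterozygous call is worse. Map the reads, then pool candidates from Clair3 and a second caller, such as BCFtools, which can supply sites that Clair3 dropped everywhere. Retain uniquely mapped repeats of normal depth. Recount each site in each isolate, recording it as unknown without a clear majority on both strands. Validate against Illumina sequencing, and check borderline households with polished genome assemblies.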